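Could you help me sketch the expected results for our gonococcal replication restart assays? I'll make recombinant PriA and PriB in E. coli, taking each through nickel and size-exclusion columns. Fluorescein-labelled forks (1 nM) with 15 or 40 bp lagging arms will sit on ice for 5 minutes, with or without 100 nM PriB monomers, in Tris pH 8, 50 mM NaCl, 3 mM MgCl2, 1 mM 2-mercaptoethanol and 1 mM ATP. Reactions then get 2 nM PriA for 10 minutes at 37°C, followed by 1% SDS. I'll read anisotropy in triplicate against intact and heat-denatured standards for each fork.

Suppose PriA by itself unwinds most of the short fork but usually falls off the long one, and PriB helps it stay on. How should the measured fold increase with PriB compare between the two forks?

Fold increase depends on how much room PriA leaves for improvement. If it unwinds, say, 70% of the short fork alone, PriB can give at most about 1.4-fold. The long fork might rise from 15% to 45%, or threefold, as PriB rescues attempts that would have failed. These numbers are only illustrative.

Could a helicase carried along with PriB supply the extra unwinding? That is unlikely, because it would have to survive nickel purification and then co-elute with a PriB dimer of roughly 25 kDa, far smaller than the likely E. coli helicases. Expect a clearly larger fold increase on the 40 bp fork, with the 15 bp fork staying near one.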